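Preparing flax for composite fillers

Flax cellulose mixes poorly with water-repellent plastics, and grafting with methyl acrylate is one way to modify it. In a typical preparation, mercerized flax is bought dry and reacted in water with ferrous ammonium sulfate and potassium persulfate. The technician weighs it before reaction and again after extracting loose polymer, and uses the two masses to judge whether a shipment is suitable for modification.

A shipment should be judged only after it has been reswollen. Drying probably shuts the pores through which reagents reach the cellulose, so a good fiber tested straight from the bag can appear almost inert.

Stir 0.5 g in 100 mL of water for 24 hours at room temperature. In a fume hood, fit a condenser, warm the same suspension to 40 °C, and add equimolar iron salt and persulfate, initially a few millimolar. After 10–15 minutes, slowly introduce distilled monomer to 0.24 mol/L. Allow two hours at 55–65 °C, wash, Soxhlet-extract with acetone for 72 hours, and dry. Percent grafting is 100 times the mass gain divided by the original dry mass.

Experience with this procedure is too limited to fix a soak time for flax. Include replicate unsoaked portions, and prolong soaking until the result is steady. Settle this before blaming air or iron for consuming radicals. Air is generally acceptable in this apparatus, and using less iron may make grafting worse.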